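To trace single neurons, anatomists light up a few cells by using a scarce driver vector to activate a fluorescent partner. The driver dose chosen for the hippocampus can leave cerebellar Purkinje cells unlabelled despite infection, probably because their switching threshold is higher. They need tens to hundreds of times more.

Developmental biologists face something comparable when they grow neurons on stripes of a guidance cue. Some cells avoid the usual coating, while others appear to ignore it but collect on a fivefold stronger one. An input calibrated on sensitive cells makes less sensitive ones seem incapable.

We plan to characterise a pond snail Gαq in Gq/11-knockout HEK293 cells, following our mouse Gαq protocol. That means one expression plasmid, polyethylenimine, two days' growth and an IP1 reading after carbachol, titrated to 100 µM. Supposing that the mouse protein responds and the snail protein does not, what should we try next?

The mouse protocol is the borrowed dose here, and the snail protein may be the demanding cell type. Abandoning it could mean losing a functional protein. Unlike the neuronal cases, however, there is little to gain from more of the same input, because carbachol is already very high.

A better lead comes from nematode Gαq, which can be silent in these cells with either the chaperone RIC-8A or added M3 receptor, but responsive with both. Trying them in turn would eliminate both. Laboratories do not all agree, and extending this to snails is a conjecture to test.

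Put both into the very next 10 cm dish, at 2 µg RIC-8A and 0.6 µg M3 with 3 µg Gαq and 2.4 µg vector. Run each single addition and neither alongside. A real rescue should rise with dose and exceed the same mixture without Gαq in three transfections.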